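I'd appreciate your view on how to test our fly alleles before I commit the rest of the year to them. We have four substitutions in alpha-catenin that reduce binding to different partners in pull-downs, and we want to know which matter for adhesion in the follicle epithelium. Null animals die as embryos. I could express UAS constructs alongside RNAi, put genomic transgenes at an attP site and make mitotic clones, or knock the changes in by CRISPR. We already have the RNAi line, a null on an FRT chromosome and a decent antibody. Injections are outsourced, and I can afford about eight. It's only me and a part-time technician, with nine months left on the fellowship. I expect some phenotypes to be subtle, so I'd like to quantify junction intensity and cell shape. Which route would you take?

I'd put genomic transgenes at one attP site and make null clones. That gives you matched, near-native expression without residual wild-type protein. RNAi leftovers and variable Gal4 expression could swamp subtle phenotypes, while CRISPR screening could eat too much of your nine months.

Use five injections for wild type and the four mutants, keeping three for failures. Choose a site off the FRT chromosome, such as attP40 if that is on the third, and leave the constructs untagged, since you have an antibody. If the locus is unwieldy, use ubiquitin-promoter cDNAs. Allow roughly three months for cloning and transformants, two for crosses and four for imaging and analysis.

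Test your FRT stock now, because alpha-Cat lies very close to the centromere and clones require the FRT to be proximal to the gene or a covering rescue transgene. Try one-hour heat shocks at 37 on two consecutive days, dissect four to seven days later, and confirm protein loss.

Once the lines arrive, check wild-type rescue first. Any mutant that rescues to adulthood can be studied without clones. Measure junctional E-cadherin, alpha-catenin and cell shape blind, relative to neighbouring cells, in 15 to 20 stage-matched egg chambers per genotype from three crosses.

If clones prove unworkable, fall back on RNAi with RNAi-resistant constructs. Save CRISPR for confirming your best allele.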